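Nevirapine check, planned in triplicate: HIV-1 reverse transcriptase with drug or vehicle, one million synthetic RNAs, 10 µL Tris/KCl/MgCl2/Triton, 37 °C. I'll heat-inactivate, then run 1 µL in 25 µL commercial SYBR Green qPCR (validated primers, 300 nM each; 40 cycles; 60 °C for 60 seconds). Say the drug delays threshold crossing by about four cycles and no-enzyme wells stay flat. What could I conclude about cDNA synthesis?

Converting a cycle delay into a cDNA ratio assumes that both groups amplify alike. A shared efficiency below 100% does not cancel completely, because it sets the fold change per cycle. Four cycles represent 16-fold at perfect doubling, about 13-fold at 90% efficiency and about 10-fold at 80%. That changes the estimate but leaves strong inhibition intact. Efficiency that varies with input is unlikely to matter much with validated primers across only about one order of magnitude, provided both groups lie within the validated range.

The other difference between the wells is the nevirapine itself. To create the whole delay over roughly 25 cycles, it would have to lower the amplification factor from 2 to about 1.8. However, it binds a pocket specific to HIV-1 reverse transcriptase, is not expected to inhibit Taq, and is diluted 25-fold. Solvent, salts and Triton are equally diluted and matched between groups, so their effects should largely cancel. Heat inactivation prevents synthesis from resuming when the drug is diluted, while the flat no-enzyme wells argue against contaminating DNA or copying of RNA by the PCR polymerase.

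Given the expected melt peak, the result supports the conclusion that nevirapine reduced synthesis of amplifiable cDNA by roughly 13- to 16-fold, or about 92–94%, under these conditions. This refers to cDNA long enough to span the amplicon, and a dilution series in the reaction buffer would refine the figure.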